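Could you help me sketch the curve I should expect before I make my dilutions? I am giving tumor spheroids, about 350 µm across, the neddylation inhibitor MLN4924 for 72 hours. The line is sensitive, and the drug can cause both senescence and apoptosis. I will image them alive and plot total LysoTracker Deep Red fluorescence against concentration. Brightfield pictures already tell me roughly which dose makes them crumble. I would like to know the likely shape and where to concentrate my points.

Draw a curve that starts at the vehicle level and falls, with its midpoint where you expect ATP to be halfway down. That can be severalfold below the dose that activates caspases or makes spheroids crumble. For a sensitive line, cover the tens of nanomolar well. A threefold series from about 1 nM to several micromolar is a reasonable start.

The drug's link to senescence makes a hump at intermediate doses tempting, but leave it out. Deep Red labels the living outer layers, and its total follows the amount of viable tissue. An arrested spheroid may be slightly brighter per pixel, yet it is smaller than a control that kept growing. The total therefore drops while the spheroid still looks healthy. Expect one sigmoid if arrest and killing overlap, or a modest drop followed by a larger one if they are well separated.

On dosing day, measure ATP in spare wells and add a caspase-3/7 probe with the drug. Seed so that controls stay under about 450 µm if possible, which limits spontaneous death in the core.

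At 72 hours, add 20 nM Deep Red. Follow uptake and fix a reading time near the plateau, which begins at around eight hours. Collect total and mean fluorescence, area, and roundness, calculated as perimeter²/(4π × area). An expanding area with roundness rising above one suggests disintegration.

Then measure ATP in those wells. Normalize both readouts to vehicle and take each phase's EC50 halfway between its local maximum and minimum. They should usually match within twofold. Provisionally call doses cytostatic where final ATP is reduced but still exceeds the starting value, and cytotoxic where it falls below it. Dimming with caspase activation supports killing.

This expectation rests on few lines and drugs. Recheck it against ATP if you treat beyond four days or use a compound that acts on lysosomes.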